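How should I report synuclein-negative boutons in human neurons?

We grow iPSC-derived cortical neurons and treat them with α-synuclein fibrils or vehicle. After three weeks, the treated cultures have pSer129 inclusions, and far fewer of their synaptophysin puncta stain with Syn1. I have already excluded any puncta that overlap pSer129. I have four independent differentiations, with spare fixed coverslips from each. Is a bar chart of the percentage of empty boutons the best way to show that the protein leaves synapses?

Best answer: Stain those spare coverslips before calling anything empty. Aggregation may conceal the Syn1 site (residues 91–99), which borders the fibril core, and discarding pSer129-positive puncta doesn't exclude that.

For every differentiation and condition, pair synaptophysin with Syn1 on one coverslip and with a C-terminal antibody, such as Syn9027 (130–140), on a sister coverslip. Keep pSer129 separate because it could compete with the latter.

Build masks from synaptophysin only, count them, and measure synuclein above background. Average per differentiation, then compute 100 × (1 − treated mean / vehicle mean) for each antibody. Make those two percentages your main chart. A drop in both supports real depletion.

Put positive fractions second, using a fixed cutoff from each antibody's negative control. Antibodies can roughly agree on dimming while differing severalfold on how many boutons turn negative.

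Treat loss seen only with Syn1 as possible masking. Evidence for that explanation is limited, so check that both antibodies label vehicle cultures similarly and that the gap survives moving the cutoffs.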